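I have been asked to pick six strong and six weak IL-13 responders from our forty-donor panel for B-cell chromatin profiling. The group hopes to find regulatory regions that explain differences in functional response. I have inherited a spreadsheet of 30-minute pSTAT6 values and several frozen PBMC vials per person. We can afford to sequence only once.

Everything depends on those labels, and this spreadsheet could put weak responders in my strong group. A truncated IL-13Rα1 isoform, expressed unevenly among people, triggers pSTAT6 while inhibiting later responses.

I will first culture each donor's purified B cells for 24 hours with and without 20 ng/mL IL-13. I will select on the treated minus untreated percentage of live B cells expressing CD23, keeping pSTAT6 as supporting information. Since donor evidence is slim, I will compare both rankings and repeat my twelve candidates from new vials before ordering libraries.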